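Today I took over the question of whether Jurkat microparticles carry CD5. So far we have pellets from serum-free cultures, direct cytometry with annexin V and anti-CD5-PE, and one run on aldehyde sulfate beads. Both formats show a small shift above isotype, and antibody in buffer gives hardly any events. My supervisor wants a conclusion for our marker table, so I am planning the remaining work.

Nothing here tells me how this antibody behaves on a particle without CD5. It may stick more than the isotype does, and the buffer tube contains no membranes to reveal that. My conclusion has to rest on antigen-negative particles.

1. I will confirm that candidate lines, such as THP-1 and K562, lack CD5. Then I will make several independent particle preparations from each, using exactly the Jurkat medium and handling. CD41 on platelet microparticles will be my positive control.

2. I will filter and titrate the anti-CD5, then stain equal particle amounts without changing clone, fluorochrome or concentration.

3. For the 4 µm beads, I will first test each antibody on particle-free beads blocked with glycine plus 5% bovine serum albumin, since blocking is not dependable everywhere.

4. If background remains, I will try staining about 15 µg of particle protein in 100 µl for 15 minutes and washing at 20,000 × g for one hour. I will resuspend in 1 ml, add 1 µl of beads, incubate overnight at 4°C, and wash at 300 × g. This order is not proven better, and pelleting might retain aggregates, so antibody alone and negative particles must go through it too.

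5. In direct runs, I will analyse annexin V-positive and annexin V-negative events separately. Lysis with 0.05% Triton will distinguish vesicles from protein complexes, though a nonspecifically stained vesicle dissolves just as well.

6. I will calculate specific signal as Jurkat particle fluorescence minus negative particle fluorescence. The table will say "detected" only if this consistently exceeds variation among the negative preparations. If they all shift alike, it will say "no specific staining detected".

7. I will check a weak or important result by immunogold electron microscopy.

A negative entry will not prove absence. Our instrument misses small or dim vesicles, and exosomes or particles from activated cells could differ.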